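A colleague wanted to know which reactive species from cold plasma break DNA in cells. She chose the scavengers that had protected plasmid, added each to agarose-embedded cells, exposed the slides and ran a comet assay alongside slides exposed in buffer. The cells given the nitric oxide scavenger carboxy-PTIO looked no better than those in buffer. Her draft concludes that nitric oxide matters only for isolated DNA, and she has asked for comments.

Most people would start with this comparison, but it assumes that the scavenger is harmless. Plasmid cannot establish that, since it lacks metabolism, membranes and nucleases. Carboxy-PTIO alone can give about 60% comet damage in lymphocytes, with no further change on plasma exposure. That evidence is narrow, and the compound seems harmless or protective in some other cells and assays, so she must check her own.

She should incubate unexposed cells with each scavenger and solvent, matching concentration, embedding, time and temperature, beside buffer and a positive control. If damage exceeds buffer beyond replicate variation, she should reduce the concentration or incubation and reconfirm plasmid protection, or change scavenger.

Next she should plot raw scores at zero and several nonsaturating exposures from at least three independent experiments. With low, similar baselines, protection is one minus the ratio of the rise with scavenger to the rise with vehicle. An unrelated scavenger should confirm any attribution. Meanwhile, her draft should call nitric oxide's cellular role undetermined and name reagent damage as a possible confounder.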